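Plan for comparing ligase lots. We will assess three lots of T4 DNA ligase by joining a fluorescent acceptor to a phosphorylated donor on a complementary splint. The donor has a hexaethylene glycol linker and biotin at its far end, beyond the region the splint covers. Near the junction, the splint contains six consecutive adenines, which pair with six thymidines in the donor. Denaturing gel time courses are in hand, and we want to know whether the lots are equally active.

The product band forms when ligase seals two ends held side by side on the splint. Adenine runs hinder this when they sit unpaired opposite a flexible linker, where their stacking can hold the ends farther apart than the linker reaches. Here all six adenines are paired, and the linker lies outside the duplex, so the junction is an ordinary nick. We will keep the splint as designed. For each lane, we will divide product signal by total acceptor signal, fit the early linear portion against time, and compare slopes at equal enzyme dilution.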